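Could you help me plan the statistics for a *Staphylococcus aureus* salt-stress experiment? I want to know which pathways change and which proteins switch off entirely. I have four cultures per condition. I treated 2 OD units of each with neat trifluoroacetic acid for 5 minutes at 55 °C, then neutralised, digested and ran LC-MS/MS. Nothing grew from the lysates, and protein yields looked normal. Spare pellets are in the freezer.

Check the extraction before fitting any model. In *S. aureus*, this acid treatment can lose around two thirds of the peptides that bead-beating reveals, despite complete killing and normal yields. Poorly recovered proteins could look switched off and distort your pathways. The evidence is narrow, so test your strain.

1. Divide one spare culture into six portions of 2 OD units. Give three your acid treatment.
2. Heat the others in 500 µL of 2% SDS for 10 minutes at 95 °C. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting 90 seconds between cycles. Spin for 5 minutes at 10,000 × g, clean up the supernatant on SP3 beads, reduce, alkylate and digest.
3. Run equal peptide loads identically, with match-between-runs off so that borrowed identifications cannot hide losses.
4. Compare fully cleaved peptides, proteins with at least two peptides, and precision.

If acid falls short, re-extract all eight cultures by bead-beating. Then test abundance changes, using the quantified proteins as your enrichment background. Report missing proteins as undetected.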